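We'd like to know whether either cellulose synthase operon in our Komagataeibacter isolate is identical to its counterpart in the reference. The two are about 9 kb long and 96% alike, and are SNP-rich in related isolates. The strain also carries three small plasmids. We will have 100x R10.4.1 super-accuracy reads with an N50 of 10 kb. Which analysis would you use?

Your question depends on knowing which of two similar sources each read came from. Where both differ substantially from the reference, alignment can confuse them, and the blended evidence may fall short of a variant call. Reads from one operon could thus hide SNPs in the other without lowering coverage, and Clair3 would make a changed operon appear identical.

An empty call list at normal depth leaves such a repeat unresolved, so seek positive support. Map the reads and check both operons for allele mixtures exceeding single-copy noise. Run Medaka with the matching basecaller model, since it may recover what most callers miss, though experience is limited. Next, select reads running well into unique sequence, ideally at both ends, and count them instead of trusting the N50. Declare an operon identical only if its own reads support the reference almost uniformly throughout.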